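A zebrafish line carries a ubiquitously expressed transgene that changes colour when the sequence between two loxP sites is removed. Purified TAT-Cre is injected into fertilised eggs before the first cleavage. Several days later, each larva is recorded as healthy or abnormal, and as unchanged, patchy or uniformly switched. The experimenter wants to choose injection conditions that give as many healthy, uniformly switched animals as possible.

The enzyme arrives as finished protein, so the embryo has no template from which to make more. That fixed supply is divided among rapidly multiplying cells, and any cell that escapes recombination can found an unswitched patch. This probably explains why 50 to 100 pg, a familiar amount for repeatedly translated mRNA, does nothing visible.

A usable larva must pass two tests, so yield equals the healthy fraction times the fully converted fraction among healthy larvae. Conversion rises steeply, from mostly mosaic at 0.5 ng to mostly complete at 1 ng. Health is still normal at 1 ng, whereas about half are lost at 10 ng. Underdosing is therefore the nearer danger.

Aim for 1 ng, erring towards 2 ng. Concentration is dose divided by volume, so inject 1 nL of 1 µg/µL into the cell. Expect a yield near two thirds, and inject two carriers per larva wanted. At four days, require even new colour and none of the old.

The evidence covers one lot and reporter. For others, choose the best yield among 0.5, 1, 2 and 5 ng.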